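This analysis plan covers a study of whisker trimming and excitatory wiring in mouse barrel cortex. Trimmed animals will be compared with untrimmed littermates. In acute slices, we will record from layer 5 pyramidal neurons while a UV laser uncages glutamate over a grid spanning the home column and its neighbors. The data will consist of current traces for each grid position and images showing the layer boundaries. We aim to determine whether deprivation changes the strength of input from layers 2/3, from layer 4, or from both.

**Primary outcome.** We will compare input measured while parvalbumin (PV) interneurons are transiently silenced. Uncaging recruits these cells ahead of excitatory neurons and is thought to suppress presynaptic firing, which postsynaptic voltage clamp cannot undo. Conventional maps could thus mistake a layer-specific change in inhibition for rewiring. GABA-A blockade is unsuitable because it produces epileptiform discharges.

**Preparation.** PV-Cre mice will receive Cre-dependent eNpHR3.0 virus 2–4 weeks before slicing. Because expression spans only 0.5–1 mm, slices with incomplete grid coverage will be excluded. Room-temperature ACSF will include 2 mM each of calcium and magnesium, 100 µM MNI-glutamate and 50 µM D-AP5. Cells will be held around −60 mV with a cesium gluconate internal.

**Acquisition.** Initial laser settings will be 355 nm, 50 mW and 0.3–0.8 ms, with pseudorandom sites spaced by 100 µm and stimulated at 5-second intervals. Every cell will contribute control and silenced maps. For silencing, a yellow-reflecting, UV-passing dichroic will deliver full-field 593 nm light, starting 7 ms before each pulse and ending 60 ms after it. The intensity must abolish evoked spiking in cell-attached recordings of labeled PV neurons in both groups.

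**Calculation.** Input per site will equal the summed amplitude of EPSCs with 3–25 ms onsets, minus spontaneous rate × mean amplitude × 0.022 s. Earlier events will be rejected as direct responses. We will compare layer averages between groups, accounting for cells from the same animal, and tabulate silenced-to-control ratios. Normalizing spike counts will come from the corresponding light condition.

**Validation.** At −5 mV, silencing should reduce IPSCs arising at 2–10 ms and leave later ones largely unchanged. Maps whose EPSC rate stays elevated well beyond 10 ms will be flagged as possibly polysynaptic.

**Interpretation.** Prior support is sparse and the mechanism is indirect, so we will assume no effect size. Opsin-negative PV cells, other interneurons and severed axons make all estimates lower bounds.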